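A hasty reader would call neurons sleep-promoting if mice slept less after those cells were silenced with ivermectin. But high doses reduce sleep even in mice lacking the engineered channel that the drug is meant to open.

Likewise, the calcium binder BAPTA-AM can exaggerate how specifically mitochondrial disposal needs calcium, because its customary dose also stalls general cellular recycling. In both cases, one drug reaches the readout by two routes, and one gets all the credit.

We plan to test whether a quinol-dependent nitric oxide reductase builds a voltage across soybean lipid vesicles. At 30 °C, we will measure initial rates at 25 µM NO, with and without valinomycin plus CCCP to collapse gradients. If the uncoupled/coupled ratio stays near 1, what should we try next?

Here too, a rate difference is assigned to one drug action.

| Drug | Intended action | Additional action |
|---|---|---|
| Ivermectin | Silences chosen neurons | Reduces sleep independently |
| BAPTA-AM | Buffers calcium | Stalls recycling |
| Valinomycin | Removes voltage | Can inhibit the reductase |

This time the actions oppose each other. Losing about 30% of activity makes a true ratio of 1.4 look electroneutral.

Next, assay each ionophore, their combination and solvent on detergent-solubilised enzyme, where no gradient forms. Use a non-inhibitory protonophore alone on fresh vesicles, starting with 10 µM CCCP. Compare separate coupled and uncoupled traces at the same NO concentration, around 5–10 µM, because NO above roughly 20 µM can preferentially suppress the uncoupled rate.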